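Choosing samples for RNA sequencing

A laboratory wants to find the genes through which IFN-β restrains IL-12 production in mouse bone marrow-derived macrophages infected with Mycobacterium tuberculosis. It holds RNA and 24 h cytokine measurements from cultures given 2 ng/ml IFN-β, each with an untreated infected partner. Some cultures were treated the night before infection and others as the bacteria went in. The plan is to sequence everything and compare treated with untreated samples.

Split the samples by schedule first, because pooling can cancel opposite responses. IFN-β given near infection lowers IL-12p40 and TNF-α, whereas an 8–12 h head start raises them. IL-10 increases either way, so it cannot identify the suppressed cultures.

Divide each culture's IL-12p40 by its untreated partner's. Search for suppressive genes in the simultaneous group once its ratios prove to be below one, and analyze the overnight group separately. Evidence for enhancement is limited, so confirm it by running both schedules side by side before paying for sequencing.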